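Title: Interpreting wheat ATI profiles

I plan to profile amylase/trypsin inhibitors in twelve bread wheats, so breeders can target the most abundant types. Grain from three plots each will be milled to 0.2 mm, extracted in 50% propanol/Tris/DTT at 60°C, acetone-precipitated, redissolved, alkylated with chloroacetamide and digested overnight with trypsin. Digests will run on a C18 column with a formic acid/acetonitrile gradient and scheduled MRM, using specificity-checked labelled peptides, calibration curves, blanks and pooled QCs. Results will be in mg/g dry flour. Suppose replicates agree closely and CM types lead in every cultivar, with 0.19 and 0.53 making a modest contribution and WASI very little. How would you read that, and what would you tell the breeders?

To be counted, an inhibitor must leave the flour, precipitate, redissolve and yield its peptides, so let's walk each type along that route. The first thing it meets is hot 50% propanol. CM proteins are named for their solubility in chloroform and methanol, and should tolerate this comparatively well. The 0.19 and 0.53 inhibitors and WASI are water- and salt-soluble proteins. DTT and Tris may help release them, but some could denature and remain in the discarded solids. Selective extraction could therefore produce the very ranking we are trying to interpret, though findings on whether these proteins are under-recovered vary from lab to lab.

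Next, acetone precipitation removes most of the DTT while the cysteines are still uncapped. These cysteine-rich proteins could reoxidise in the pellet or during redissolution, then resist dissolving or digestion. That might add unequal losses, although CM proteins are also rich in cysteine, so it explains this particular pattern less readily.

Do our controls catch this? Specificity checks, labelled peptides and calibration curves deal well with misidentification and unequal ionisation, while blanks and pooled QCs cover carryover and drift. But a labelled peptide never has to escape from flour, so it cannot report protein left behind. Close replicates and agreement across twelve cultivars do not settle the matter either, because the same solvent would impose the same bias every time. CM types may truly lead, but for now our mg/g values describe what we recovered.

I would tell the breeders that CM types dominate this extract, and ask them to hold off choosing targets until we have made one recovery check. For a few contrasting cultivars, we would extract both fresh flour and the propanol residue with aqueous salt buffer, then reduce, alkylate and digest without precipitation. If little extra 0.19, 0.53 or WASI appears, the ranking probably stands. I am fairly confident that under-recovery is a real risk, though unsure whether it would overturn the CM lead.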